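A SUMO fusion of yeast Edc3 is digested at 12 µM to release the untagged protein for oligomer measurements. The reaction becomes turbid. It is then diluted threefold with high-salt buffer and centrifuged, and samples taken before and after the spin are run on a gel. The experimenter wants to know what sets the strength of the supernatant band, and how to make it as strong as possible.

Let C be total protein and S the concentration above which droplets form. Spinning removes droplets, so near equilibrium the soluble fraction is roughly f = S/C, capped at one. On the gel, f is the supernatant band divided by an equal-volume unspun band.

For Edc3, S is below 1 µM. Dilution leaves C at 4 µM, so expect f below a quarter unless S rises. Salt and glycerol do not dissolve these droplets, but arginine does, perhaps by competing for contacts that ionic screening spares. Droplets also mature, so a day's delay raises the dose required.

The procedure follows. Cleave fresh aliquots at pH 7.5. Within an hour of turbidity, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM at equal C, with salt and glycerol controls. Inspect by microscopy, spin, and choose the lowest dose with f near one. Preparative yields are not established, so this measurement matters.

If the protease tolerates that dose, digest the batch in it. Keep it present, because withdrawal lowers S again. Check oligomer mass the same day at two residual arginine levels.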